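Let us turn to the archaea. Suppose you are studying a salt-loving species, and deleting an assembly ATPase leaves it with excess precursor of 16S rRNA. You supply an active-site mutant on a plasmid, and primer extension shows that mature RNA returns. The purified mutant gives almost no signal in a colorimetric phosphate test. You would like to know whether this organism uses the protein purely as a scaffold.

Count the ADP that stays bound to the enzyme. Combine precursor particles with mutant protein in excess over alpha-labelled ATP, incubate, denature the mixture and separate the nucleotides on a thin-layer plate. Compare ADP/(ADP + ATP) with wild-type and no-enzyme reactions. Why go to this trouble? A protein that splits one ATP and keeps both products can look inactive in your colour test, while supplying the only cleavage a ribosome needs. Rescue alone suggests that continued cycling is unnecessary. It cannot establish that the protein is merely a scaffold.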